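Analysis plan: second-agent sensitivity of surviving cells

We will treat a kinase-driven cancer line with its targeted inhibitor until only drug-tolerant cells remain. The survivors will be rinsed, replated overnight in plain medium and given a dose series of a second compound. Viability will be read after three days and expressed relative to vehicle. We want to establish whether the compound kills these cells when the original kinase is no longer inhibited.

The interpretation will rest on measured target phosphorylation, because changing the medium does not ensure that the kinase is working. In ALK1903 lung cancer persisters, ALK phosphorylation remains low a day after alectinib is withdrawn and returns by about two weeks. Recovery in our line is not established, and normalizing to vehicle cannot reveal it.

Spare vehicle wells will be seeded with the assay and lysed when the second compound is added. We will blot phosphorylated and total target beside two references: untreated parental cells and persisters maintained on inhibitor. For each sample, we will divide the phosphorylated signal by the total signal and compare that ratio with the parental one.

If the washed cells are near the parental level, the viability analysis will proceed, and killing may be described as occurring without concurrent target inhibition. If they are low, we will blot further spare wells at readout and report the response as obtained "in inhibitor-free medium, with target phosphorylation still low at dosing".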